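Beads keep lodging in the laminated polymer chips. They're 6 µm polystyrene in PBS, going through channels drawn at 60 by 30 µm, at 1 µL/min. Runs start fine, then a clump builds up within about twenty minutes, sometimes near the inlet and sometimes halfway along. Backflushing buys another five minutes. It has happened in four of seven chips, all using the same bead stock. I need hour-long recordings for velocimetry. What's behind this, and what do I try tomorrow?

Most likely the beads are aggregating and sticking to the walls. PBS screens the charge that keeps them apart, and your channel is only five beads deep, so one stuck cluster soon collects more.

Tomorrow, add 0.1% Tween 20 to filtered PBS and soak a fresh chip in it for 30 minutes. Dilute the beads in the same buffer to about 0.05% solids or less, bath sonicate for five minutes, and pass them through a 20 µm strainer. If you don't need salt, use deionized water with Tween.

Before changing anything, inspect a drop of the old suspension and the failed chips:

- Clusters in the drop confirm aggregation. Replace the stock if they survive sonication.
- Clogs that reform at the same spot suggest a sagging lid, burr or exposed adhesive. Compare depths by focusing on floor and ceiling, and laminate with less heat or pressure if the channel is pinched.
- A fiber or flake inside the clump means debris, so flush the chips and tubing before loading.

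These beads also settle a few millimeters per hour and can arrive as a slug. About 20% glycerol by weight keeps them suspended, though it nearly doubles the viscosity.

If clogs persist, switch to 2 µm carboxylated beads, which will also resolve the velocity profile better.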